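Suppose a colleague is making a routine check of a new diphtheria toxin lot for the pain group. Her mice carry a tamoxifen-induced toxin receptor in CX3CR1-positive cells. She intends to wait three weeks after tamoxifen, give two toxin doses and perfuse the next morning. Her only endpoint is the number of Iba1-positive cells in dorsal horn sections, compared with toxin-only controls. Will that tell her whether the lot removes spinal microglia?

Her approach is right. The first two days after toxin are a risky time for attributing pain behaviour to microglia, because dorsal root ganglion macrophages can be missing too, and either loss might alter the response. She, however, is counting cells directly in the cord. A loss in the ganglia does not enter that count, so she has no reason to wait for them to recover. Peak depletion is the proper time to confirm ablation histologically. She should perfuse as scheduled and judge the lot against her controls.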